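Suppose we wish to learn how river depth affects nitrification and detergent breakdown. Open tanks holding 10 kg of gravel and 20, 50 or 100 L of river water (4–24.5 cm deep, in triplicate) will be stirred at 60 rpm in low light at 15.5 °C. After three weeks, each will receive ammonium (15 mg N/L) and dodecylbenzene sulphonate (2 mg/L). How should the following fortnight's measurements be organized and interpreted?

Most activity should reside in the gravel biofilm. Each tank has the same amount of gravel, so deeper tanks give a similar microbial population more substrate to process, and concentrations should fall more slowly.

Could oxygen shortage mimic this? Nitrifying 15 mg N/L takes about 69 mg/L of oxygen, against roughly 10 mg/L at saturation, so reaeration is essential. The detergent adds little. The deepest tank needs about 7 g through roughly 0.4 m² of surface, or 1–2.5 g/m² daily over one to two weeks. With a rough transfer velocity of 1 m/day for stirred water, oxygen would sit only 1–2.5 mg/L below saturation, ample for nitrification. Similar beds also draw oxygen at similar rates per area, whatever the depth. Oxygen shortage is therefore unlikely to explain the trend.

Sample every tank immediately after dosing, daily at first and then every two days, keeping withdrawals small and replacing evaporation. Measure ammonium, nitrite, nitrate and detergent, with routine oxygen and pH readings. Nitrite and nitrate formation confirms nitrification. Fit each tank separately, allowing for a lag, and compare rate constants using tanks as replicates.

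Finally, plot the constants against bed area divided by water volume, effectively inverse depth. The slope measures bed activity and the intercept estimates water-column activity. If the bed dominates, both compounds should disappear fastest in the shallowest tanks, with constants roughly five times those in the deepest.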